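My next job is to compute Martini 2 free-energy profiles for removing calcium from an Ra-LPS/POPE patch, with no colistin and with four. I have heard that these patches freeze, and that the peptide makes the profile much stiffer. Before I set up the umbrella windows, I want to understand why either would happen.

Stripping calcium immobilizes nearby ions, sugars and water, and with colistin less stripping is needed. That could be an ion-parameter artifact or real LPS ordering. Freezing probably explains the stiffening, although the calcium, peptide or electrostatics parameters could act directly. Atomistic profiles soften slightly with one colistin, but both resolution and parameters differ there.

Convergence tests won't flag freezing, so I'll compare every window's lipid A phosphate fluctuations with an unbiased, peptide-free membrane's. I'll call comparisons involving frozen windows confounded, and claim no direction until another force field confirms it.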